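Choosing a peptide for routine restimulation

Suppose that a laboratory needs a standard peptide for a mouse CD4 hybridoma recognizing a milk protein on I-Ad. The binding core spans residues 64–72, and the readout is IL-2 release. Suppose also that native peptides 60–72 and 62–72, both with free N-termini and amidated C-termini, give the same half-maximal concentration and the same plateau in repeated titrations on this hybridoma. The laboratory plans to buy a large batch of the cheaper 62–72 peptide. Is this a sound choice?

It is. With P1 at residue 64, the cheaper peptide starts at P-2 and the longer one at P-4. A cut to P-2 deserves attention when it is made on the strength of groove geometry alone. For ovalbumin presented on I-Ad to the DO11.10 hybridoma, it lowers potency about sevenfold and removes a third of the maximal response. That is why four native residues ahead of the core are the starting design for similar epitopes.

The effect is not universal, however, and a shorter peptide earns its place by performing at least as well as the native P-4 version. The comparison must use the T cells of interest, hold the C-terminus and terminal chemistry constant, and cover both potency and maximal response.

The titrations described here meet every one of these conditions. Whatever the distant flank does in ovalbumin, residues 60 and 61 add nothing to the response this laboratory intends to measure. It should buy 62–72 with the same termini and use it as its routine standard.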